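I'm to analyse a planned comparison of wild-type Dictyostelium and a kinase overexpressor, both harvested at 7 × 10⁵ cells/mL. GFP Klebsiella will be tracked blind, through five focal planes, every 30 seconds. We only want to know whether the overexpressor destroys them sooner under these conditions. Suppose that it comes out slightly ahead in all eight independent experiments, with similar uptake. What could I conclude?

This is a race against a very quick reference, which tends to shrink any winning margin. Sparse wild-type cells need only 3–5 minutes, so a real acceleration can go unseen. Had I been asked to interpret a tie, I'd want slower controls from denser cultures.

But I'm supposing a consistent lead. Having little time to save can mask an advantage; it cannot manufacture one eight times running. The margin may well be compressed, but my question concerns only its direction.

I'd keep the design, calculate each experiment's survival-curve areas, and test the paired differences. I could then report that the overexpressor destroys Klebsiella faster at this density.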